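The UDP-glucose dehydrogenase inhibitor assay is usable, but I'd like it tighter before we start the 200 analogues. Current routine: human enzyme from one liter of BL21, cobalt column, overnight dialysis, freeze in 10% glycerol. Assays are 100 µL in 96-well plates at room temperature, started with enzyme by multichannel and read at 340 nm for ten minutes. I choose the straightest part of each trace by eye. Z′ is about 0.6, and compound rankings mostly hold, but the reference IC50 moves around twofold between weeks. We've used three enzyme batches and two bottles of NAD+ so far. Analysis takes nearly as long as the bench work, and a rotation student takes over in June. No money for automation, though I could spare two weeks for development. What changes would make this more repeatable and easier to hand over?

I'd fix the analysis first, add one wash to the prep, then standardise on one enzyme batch and one NAD+ lot. A Z′ of 0.6 is fine and twofold drift is common, so this needs tightening rather than redesign.

- Replace fitting by eye with one fixed window in a locked spreadsheet or script that outputs slopes, Z′ and IC50s. Inhibitors resembling UDP-xylose can cause a lag, so choose a window after it and below 10% substrate consumption. Reanalyse old plates first to see how much drift disappears.

- The human enzyme carries inhibitory UDP-4-keto-xylose from E. coli through dialysis, causing a lag, inflating apparent Km values and possibly adding to your drift. Before eluting the cobalt column, wash with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until A260 returns to baseline (allow about 20 column volumes). Check that uninhibited traces have no lag and that a boiled, spun aliquot (about 7 mg/mL, imidazole-free) leaves no 262 nm peak in the supernatant.

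- Pool enough stripped enzyme for the whole campaign plus 50%, and flash-freeze single-use aliquots with reducing agent to protect the catalytic cysteine. Record its specific activity, though this won't reveal leftover inhibitor.

- Aliquot NAD+ and UDP-glucose at −80 °C, checking concentrations by absorbance (18,000 M⁻¹ cm⁻¹ at 260 nm and 10,000 at 262 nm, respectively). Measure both Km values on stripped enzyme and fix concentrations near them if signal allows, since substrate levels shift competitive IC50s.

- Set the temperature just above the warmest room conditions, say 30 °C, and prewarm reagents. Check buffer pH at that temperature.

- Preincubate enzyme, NAD+ and compound for 15 minutes, then start with 20 µL UDP-glucose, which pipettes more reliably than a small enzyme volume. Hold DMSO at 1% and include 0.01% Triton X-100 to limit adsorption and compound aggregation.

- Put uninhibited wells, no-substrate blanks and a reference curve from single-use aliquots on every plate. Report potency relative to the reference alongside each IC50.

In week one, build the template and compare your three enzyme batches and a stripped one against both NAD+ bottles on the same day, using one reference dilution series. If the old batches agree, suspect temperature or compound dilution. Then make the campaign stocks.

In week two, run the reference and five analogues on three separate days, and have a colleague do one run from your written protocol alone. Reasonable starting acceptance limits are Z′ above 0.5 and a reference IC50 within 1.5-fold of its running geometric mean with the new enzyme. Leave the student that dataset as a worked example.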